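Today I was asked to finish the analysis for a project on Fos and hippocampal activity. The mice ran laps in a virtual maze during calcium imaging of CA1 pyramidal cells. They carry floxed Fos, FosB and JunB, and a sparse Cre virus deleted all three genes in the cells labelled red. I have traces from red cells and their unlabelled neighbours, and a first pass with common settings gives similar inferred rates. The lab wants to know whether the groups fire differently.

A hasty write-up could get this wrong by seeing the word Fos and claiming that the similar rates conceal extra firing in the intact cells. That concern belongs to experiments that sort CA1 cells by a Fos reporter. In slices, induced cells give smaller calcium transients per action potential than non-induced cells, even with similar kinetics and intrinsic electrophysiology. Common inference settings probably undercount their spikes, so a tie there suggests more firing, or another pattern, in the Fos-high group.

My groups are defined by gene deletion. Removing Fos, FosB and JunB leaves the calcium signal per spike similar to that of wild-type cells. Rescaling either group would introduce an error, so I will do the ordinary analysis.

1. I will check motion correction and cell outlines, and confirm the red labels without looking at activity.
2. I will apply the same neuropil subtraction, baseline definition and quality criteria to every cell, then calculate ΔF/F.
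3. I will keep one set of inference parameters and compare the groups over the same running periods within each field.
4. I will tabulate transient rate, amplitude, duration and integral separately, so that a change in one is not lost in a single summary.
5. I will calculate the knockout-minus-control difference within each mouse and put a confidence interval on it across mice. Its width will tell me how large an effect we could have missed.

If the first pass survives these checks, I will write: "Inferred firing rates were similar in triple-knockout cells and neighbouring control cells." I will give the interval beside that sentence and keep the word "inferred", as I would for any imaging estimate. The result needs no Fos-specific correction or warning about hidden spikes, and I have no reason to delay it for a patch-clamp calibration.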